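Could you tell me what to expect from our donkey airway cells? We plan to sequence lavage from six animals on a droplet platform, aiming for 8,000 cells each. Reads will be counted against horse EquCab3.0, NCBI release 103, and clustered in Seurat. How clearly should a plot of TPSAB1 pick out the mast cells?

Your plot depends on a name in an imperfectly annotated genome. Reads are placed by sequence, but reported under whatever name the locus was given, so an abundant transcript can pass for an unrelated gene.

Your donkey counts will inherit the horse names, and in that reference tryptase appears to be labelled RET. I would expect TPSAB1 to return nothing, while the mast cells seem to express a receptor kinase.

Confirm this in your own data. Find the cluster with MS4A2, FCER1A and GATA2, rank its markers by fold change, and look for surprising names, RET first. Extract that entry's protein from your reference and align it with human tryptases. Tryptase should show high homology, a conserved histidine, aspartate and serine triad, and about 275 residues, against about 1,100 for true RET. If it matches, plot RET and label it "tryptase (annotated as RET)".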